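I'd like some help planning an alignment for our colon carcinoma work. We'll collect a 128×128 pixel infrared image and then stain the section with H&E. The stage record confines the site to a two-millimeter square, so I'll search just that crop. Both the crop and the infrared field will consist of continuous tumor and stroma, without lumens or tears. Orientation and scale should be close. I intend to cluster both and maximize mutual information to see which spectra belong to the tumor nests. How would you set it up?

Your choice of score is right for this crop. The case that calls for more care is a small image sought across a slide with large background areas. Plain mutual information tends to peak in those areas, even with background as its own class, and one can then use restricted mutual information to penalize tissue paired with background. Your field and your entire search area are tissue. There is no background to attract the match, and with no tissue–background pairings, the restricted score would equal the plain one at every placement.

Start by resizing the H&E crop to the infrared pixel size. Cluster each image with k-means++, beginning with eight clusters for the spectra and ten for the stain. Compute mutual information for placements inside the crop, allowing rotations of ±30° and scales from 0.8 to 1.2. If trying them all is too slow, score a coarse grid and repeatedly halve its spacing around the best candidates.

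Take the placement with the highest plain mutual information, and use it to transfer the tumor nest outlines onto your spectra.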